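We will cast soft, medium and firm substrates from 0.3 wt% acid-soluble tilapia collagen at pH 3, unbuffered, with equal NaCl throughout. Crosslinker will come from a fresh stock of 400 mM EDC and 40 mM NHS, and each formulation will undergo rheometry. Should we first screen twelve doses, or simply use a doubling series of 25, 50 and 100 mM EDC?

Review: Diluting a stock often raises concern about unequal salt, but NaCl is matched here.

The series does assume that stiffness follows dose, which can fail when partner reagents are badly proportioned or doses lie outside the responsive range. In this collagen, NHS:EDC ratios of 0.5–1 lose linearity, 10 mM EDC gives no stable gel, and stiffness levels off above about 100 mM. Your stock, however, fixes the ratio at 0.1, and all three doses fall within 22–100 mM, where stiffness rises steadily from about 150 to 1,500 Pa.

The screen would therefore add little. Use the doubling series, leave the mixture unbuffered, and measure as planned, expecting the upper two gels near 780 and 1,500 Pa.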